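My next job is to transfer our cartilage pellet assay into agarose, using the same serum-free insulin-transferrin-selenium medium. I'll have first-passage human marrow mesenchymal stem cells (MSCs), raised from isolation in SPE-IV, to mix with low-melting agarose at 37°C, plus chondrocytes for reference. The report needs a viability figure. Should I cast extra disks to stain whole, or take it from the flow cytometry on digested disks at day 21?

Heat damage during casting needn't worry me at 37°C. But I am changing how the cells live while assuming that their needs stay fixed. Cells in a clump may get survival cues from contact and attachment, and a spare medium might not make up the difference when they are parted.

Whatever the true mechanism, these MSCs can be dying in agarose by day 10 on pellet medium, with chondrocytes giving no warning. Flow cytometry would blur that loss, since about half the released MSCs may be dead anyway, possibly from the release itself. I might blame the digestion and go on using a medium that can't support them.

I'll cast the extra disks, then, and amend the medium too. Including 5% SPE-IV from the first feed to day 21 keeps these cells alive while letting them differentiate. That dose is only a working value, so some disks will go without, and I'll compare both sets by live/dead staining, undigested, around day 10. I'll reserve flow cytometry for measuring conversion, with dead cells excluded.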